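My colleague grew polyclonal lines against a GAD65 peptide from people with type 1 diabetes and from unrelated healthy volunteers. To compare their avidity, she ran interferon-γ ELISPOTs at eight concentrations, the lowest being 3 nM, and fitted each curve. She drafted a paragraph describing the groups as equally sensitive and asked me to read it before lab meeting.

Comparing fitted EC50s is standard, but in a mixed line it mostly measures the dominant responders. Even if a tenth of the cells were a thousand times more sensitive, the EC50 would drop by only about a fifth. Those cells would form a low tail, which her dilution range could truncate and her sigmoid could flatten.

I recommended repeating the assay on equally expanded lines with similar specific-cell frequencies, adding 1, 0.1 and 0.01 nM and several no-peptide wells. She should commit in advance to scoring each line by its last dilution with at least double the background count, about five surplus spots, and no negative dose above it. A Mann–Whitney test can compare these scores, with ties for lines positive throughout.

I also warned that strong responders stay above background longer merely by making more spots. Any difference should hold with comparable backgrounds and with curves expressed relative to their peaks. This readout is not well validated across antigens, so she should repeat several titrations. If the curves prove parallel and have no tails, her EC50 comparison stands.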